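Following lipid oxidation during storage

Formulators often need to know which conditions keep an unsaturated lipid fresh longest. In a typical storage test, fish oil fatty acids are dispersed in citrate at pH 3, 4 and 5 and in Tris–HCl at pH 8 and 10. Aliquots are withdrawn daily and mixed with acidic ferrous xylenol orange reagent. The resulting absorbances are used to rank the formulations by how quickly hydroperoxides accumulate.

A fair ranking requires a separate calibration for every formulation's buffer and pH. Although the reagent contains abundant acid, equal peroxide concentrations do not develop equal color. Response tends to rise with pH within a buffer, modestly in citrate and about twofold between pH 8 and 10 in Tris–HCl. With a universal curve, an alkaline formulation can thus appear less stable than it is.

Dilute standards in each storage buffer, using the same lot and molarity, and include a blank. Treat 30 µL portions of standards and samples with 150 µL of fresh reagent, allow 15 minutes at room temperature, and read at 570 nm. Determine each linear slope, then divide blank-corrected sample absorbance by the appropriate one. Compare increases from day zero only after conversion.

The choice of standard also matters for absolute amounts, since the main omega-3 hydroperoxides of fish oil give only about half the response of cumene hydroperoxide. Label uncorrected results as cumene equivalents. Buffer effects on these lipid products are poorly characterized, so confirm recovery of a known addition in each formulation.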